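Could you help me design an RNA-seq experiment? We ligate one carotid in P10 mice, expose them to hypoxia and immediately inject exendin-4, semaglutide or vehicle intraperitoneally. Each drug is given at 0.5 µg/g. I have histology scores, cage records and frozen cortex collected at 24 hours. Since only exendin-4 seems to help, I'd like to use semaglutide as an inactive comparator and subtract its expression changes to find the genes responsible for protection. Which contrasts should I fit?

Hold off sequencing until you know whether semaglutide is really inactive. In injured pups, that dose can lower blood glucose within half an hour and keep it low into the next day, although the same dose of exendin-4 does not. The extra damage may hide protection. Your subtraction could then discard shared protective genes and leave you with a hypoglycaemia signature.

The first three steps matter most.

1. In a fresh injured cohort, measure glucose in all groups at baseline, 30 minutes, 2 hours and 24 hours. Healthy littermates may tolerate what injured ones cannot.
2. Where it falls, give 2 mg/g glucose by mouth, recheck and supplement further as needed.
3. Compare vehicle, your present semaglutide dose and a single 0.25 µg/g injection, each with and without glucose. If your present dose beats vehicle once both are supplemented, masking is supported. Changing dose and glucose only together would leave the cause unclear.
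4. Tally deaths by group, including those in your existing cage records. If they were scored as maximal injury, show survivors separately too.
5. Titrate each drug independently, covering about 0.1–0.5 µg/g for semaglutide. Select for protection, normal glucose and no excess mortality.
6. If you doubt that the drug acts in the brain, assay brain cAMP at 30 minutes as an indirect marker. Moving to subcutaneous injection will not by itself prevent hypoglycaemia.
7. Take temperatures after pups rejoin the dam, because cooling could inflate the benefit.

Then collect new cortex and contrast each tolerated regimen with vehicle given identical glucose support. If both drugs protect, their shared changes become your candidates.

The evidence for masking is limited to one strain treated immediately after injury, and causation is unproven, so these doses are starting points. Should glucose prove normal, examine exposure, timing and power before calling semaglutide inactive.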